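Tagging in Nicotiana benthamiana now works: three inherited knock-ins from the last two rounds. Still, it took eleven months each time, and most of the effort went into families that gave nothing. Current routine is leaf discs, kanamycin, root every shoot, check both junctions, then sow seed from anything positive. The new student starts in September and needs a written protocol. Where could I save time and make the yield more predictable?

Your biggest saving is probably to discard shoots earlier, since families that give nothing usually come from chimeric parents. Test both junctions before rooting, with primers outside the homology arms and absent from the whole T-DNA, since randomly integrated donor can otherwise recreate a junction. Root double positives, plus shoots with single or oversized junctions, which can be usable one-sided insertions.

Before flowering, retest two or three upper leaves and sequence the junctions. Prioritise plants that are positive throughout and show the tagged allele in a PCR spanning the insertion. If tagging destroys the cut site, digest that product with your nuclease alongside wild type. Try fully resistant plants first, as they probably had strong, early cutting. If a valuable plant is patchy, regenerate from a positive leaf, allowing two or three extra months.

Collect seed by branch, test about 24 seedlings per family in pools of six, and drop negatives. Staggering transformations monthly stops one poor batch costing a year.

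Before September, try these criteria, especially the less certain digest ranking, on any stored parental DNA. That shows whether they separate your three successes from the failures, and gives the student positive controls.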